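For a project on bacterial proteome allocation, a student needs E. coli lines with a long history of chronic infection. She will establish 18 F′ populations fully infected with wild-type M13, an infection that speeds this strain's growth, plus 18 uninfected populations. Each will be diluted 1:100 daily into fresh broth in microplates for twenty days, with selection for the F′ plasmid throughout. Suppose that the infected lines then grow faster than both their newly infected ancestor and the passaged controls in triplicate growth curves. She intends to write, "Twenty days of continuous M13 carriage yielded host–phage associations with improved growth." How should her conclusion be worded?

Her sentence makes two claims, that growth improved and that the phage stayed. The growth curves address the first. Comparison with the newly infected ancestor accounts for the immediate benefit of infection, and the passaged controls account for ordinary adaptation to broth. Eighteen lines per treatment give ample replication, with the triplicates serving as repeated measurements of each line.

Carriage seems equally safe at first. Every population starts infected, infection helps growth, and selection maintains the F′ plasmid, which encodes the pilus M13 uses to enter. Any cell that loses the phage should therefore be reinfected or outgrown.

However, selecting for the plasmid only guarantees its selected marker. A mutant can keep that marker while ceasing to make pili. M13 does not integrate into the chromosome, so descendants of that mutant can lose the phage and then remain uninfected. Each hundredfold dilution allows about 6.6 doublings, giving roughly 130 generations for such cells to spread.

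Would they spread when infection is beneficial? The benefit was measured against the original uninfected strain. If it arises partly because infection reduces the burden of the plasmid's transfer machinery, a mutant could get the same saving without paying to make phage. The controls could lose pili too, but they evolve under different pressures, so outgrowing them does not prove continued infection. Finding phage in the broth would not settle it either, since a small infected minority can release plenty. She needs to know what fraction of the cells still carry it.

Phage loss is a real risk, though I cannot say it is the likeliest outcome. Before claiming carriage, she should test about twenty final colonies per line for M13 DNA by PCR, after restreaking to remove free phage. She should write: "Populations founded with M13-infected cells and passaged for twenty days grew faster than their newly infected ancestor and passaged controls; X% of final isolates carried M13."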